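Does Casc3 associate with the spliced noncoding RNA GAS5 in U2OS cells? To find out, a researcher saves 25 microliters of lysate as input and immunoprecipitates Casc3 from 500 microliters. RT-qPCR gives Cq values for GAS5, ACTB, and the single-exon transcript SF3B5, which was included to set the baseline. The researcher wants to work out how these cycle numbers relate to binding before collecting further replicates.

Begin with amplification. If product doubles each cycle, starting material is proportional to 2^(−Cq). The input is 25/500 of the immunoprecipitated volume, so with equal downstream handling, percent recovery is P = 5 × 2^(Cq_input − Cq_IP).

RNA reaches the beads through Casc3 binding, S, or nonspecific sticking, B. Thus P = S + B, and the enrichment we seek is (S + B)/B.

Dividing by SF3B5 instead gives (S + B)/(S_ref + B_ref). Even with equal stickiness, this is correct only when S_ref is zero. Casc3 crosslinks to single-exon RNAs as a class, though less than to spliced ones, so that condition cannot be presumed. A reference at three times background would shrink enrichment to a third.

To isolate B, remove S experimentally. Precipitate another 500 microliters with the same amount of matched irrelevant antibody and measure the same amplicon. Then enrichment = P_Casc3/P_control. Calculate this separately for all three RNAs, reporting both recoveries.

S_ref may still be negligible, as SF3B5 can appear negative in qualitative eIF4A3 pulldowns and outcomes differ among labs. Verify locally that its recovery approaches the control and is insensitive to Casc3 depletion.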